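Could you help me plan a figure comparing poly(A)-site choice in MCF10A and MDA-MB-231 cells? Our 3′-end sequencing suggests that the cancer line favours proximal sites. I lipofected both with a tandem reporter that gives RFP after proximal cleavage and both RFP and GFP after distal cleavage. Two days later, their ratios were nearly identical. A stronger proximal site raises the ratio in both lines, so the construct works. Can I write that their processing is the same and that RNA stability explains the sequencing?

Hold that conclusion until you have integrated the reporter. Transient transfection can mask differences between lines, and a correct response to site strength does not rule that out.

1. Put the reporter, with a weak proximal and a strong distal site, under a doxycycline-inducible promoter between piggyBac repeats. Supply rtTA and a selection marker, and build a control without the proximal site.
2. Co-transfect with transposase, making three independent polyclonal pools per construct in each line.
3. Select for about two weeks. Free plasmid is gone when an unselected culture given no transposase no longer fluoresces on induction.
4. Induce both lines together and run flow cytometry at about 48 hours, checking in a 24–72 hour pilot that the ratio has settled.
5. Take median log2(RFP/GFP) in RFP-positive cells and subtract each line's control value. Use pools as replicates.

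A higher score in MDA-MB-231 would agree with your sequencing and support a processing difference. Integration has been examined in very few lines, so that agreement is an important check. Include intronic sites when you make it.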